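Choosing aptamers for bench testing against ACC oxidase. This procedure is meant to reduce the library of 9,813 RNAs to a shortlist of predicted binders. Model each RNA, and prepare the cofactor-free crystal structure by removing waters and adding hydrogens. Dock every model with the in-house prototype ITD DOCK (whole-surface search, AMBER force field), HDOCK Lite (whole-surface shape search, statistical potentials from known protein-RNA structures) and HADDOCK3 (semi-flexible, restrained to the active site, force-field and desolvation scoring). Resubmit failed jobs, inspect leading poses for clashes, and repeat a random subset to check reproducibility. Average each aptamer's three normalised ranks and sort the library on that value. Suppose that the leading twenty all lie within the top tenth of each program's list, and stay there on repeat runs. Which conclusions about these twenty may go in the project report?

The report may state that these twenty are the highest-ranked predicted binders of the modelled ACC oxidase structure, that they score well and reproducibly in all three programs, and that they are the priority candidates for bench testing. It should describe them as predictions, with no claim of measured affinity, specificity or inhibition.

Each lies within roughly the top 980 of every list, so none owes its place to one program's score, including that of the in-house prototype. Their stability on repeat runs shows that the selection is not an accident of sampling. The agreement should be reported without calling it independent validation, since the programs share the same RNA models and protein structure, and even three unrelated rankings would put about ten RNAs in all three top tenths by chance. Averaged ranks are not binding energies, so the order within the twenty carries little weight.

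The missing iron cofactor could alter contacts at the catalytic centre. That would matter for a claim about exact active-site poses or blocked catalysis, but most of an RNA's contact would be with the surrounding protein surface, and the aim here is only to choose what to test. Likewise, HADDOCK3 was directed to the active site, so its poses are not evidence of a preference for that site.

The procedure has delivered the intended shortlist, and all twenty can go forward to binding and enzyme activity assays.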